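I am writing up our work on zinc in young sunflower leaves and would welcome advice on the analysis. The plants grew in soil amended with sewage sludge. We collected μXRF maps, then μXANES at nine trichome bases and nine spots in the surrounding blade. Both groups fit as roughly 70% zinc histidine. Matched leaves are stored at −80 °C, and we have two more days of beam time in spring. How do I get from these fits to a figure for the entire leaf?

That figure should come from a bulk spectrum. Your blade spots had enough zinc to fit, so they may be moderately enriched. Their agreement with the trichomes does not describe dilute tissue, where most of the zinc could be bound differently.

1. Give priority to bulk XANES on the matched leaves, and make trichomes versus bulk your main comparison. Keep the leaves frozen, since fresh grinding can expose zinc to vacuolar acids.

2. Place all eighteen spots on the map's intensity histogram, correcting for thickness, and label them high, moderate or low by counts. If low spots are missing, count longer, widen the beam or sum weak spectra.

3. On a representative map, divide the background-subtracted counts of all pixels in your sampled intensity range by the total. Call this w. For a histidine fraction f in that range, f_bulk = w × f + (1 − w) × f_rest, where f_rest is the fraction elsewhere. If w were 0.3, your f of 0.7 would allow anything from 21% to 91% overall.

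4. Fit everything with one set of standards and one energy calibration. Zinc histidine has an edge about 1 eV below zinc malate and a lower, broader white line. Check with EXAFS, expecting Zn–O/N distances of about 1.96–2.03 Å for tetrahedral and 2.06–2.12 Å for octahedral zinc. Fitted malate may also represent citrate or hydrated zinc.

5. Try reproducing the bulk spectrum as a mixture of your spot spectra. Success supports their being representative, while failure suggests a missed pool or a preparation artifact.

Evidence for this bias is limited, and preparation may explain some differences, so compare intact and ground material if you grind. I cannot predict which ligand will dominate in sunflower. If you get no bulk data, report the spots with their loading and call whole-leaf speciation undetermined.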